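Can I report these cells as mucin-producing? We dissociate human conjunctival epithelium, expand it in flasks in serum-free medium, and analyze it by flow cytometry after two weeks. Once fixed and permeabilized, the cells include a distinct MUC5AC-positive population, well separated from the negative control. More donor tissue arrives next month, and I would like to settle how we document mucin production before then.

The natural first move is to report the percentage in the positive gate. However, the antibody also detects old mucin, which cells can hold and release after the transcript has disappeared and hardly any full-size protein remains.

Freeze some of each new donor's cells before plating. Compare them with day 7 and day 14 cultures by MUC5AC RT-qPCR and by blotting for the smear around 500 kDa and above. At both culture ages, also assay mucin in lysates and equally timed supernatants, per total cell protein. Claim production only if all four measures hold up.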